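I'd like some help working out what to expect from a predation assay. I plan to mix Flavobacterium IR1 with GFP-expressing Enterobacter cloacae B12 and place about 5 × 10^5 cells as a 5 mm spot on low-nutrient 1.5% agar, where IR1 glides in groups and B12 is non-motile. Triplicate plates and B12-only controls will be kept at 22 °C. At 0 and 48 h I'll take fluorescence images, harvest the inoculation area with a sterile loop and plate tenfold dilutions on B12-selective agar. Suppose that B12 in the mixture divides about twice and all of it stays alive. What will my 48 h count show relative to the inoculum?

Your 48 h count should be roughly four times the B12 count at 0 h, since two doublings without death quadruple the population. Loop recovery and dilution plating will add some scatter.

Gliding IR1 could shift some B12 cells, but it would have to carry about three quarters of them out of the harvested area just to cancel that increase, and more to mimic killing. Jostling over micrometres to tens of micrometres mostly rearranges cells within a 5 mm spot, and non-motile B12 on firm agar should largely stay put, even if a few cells travel outward. Expect the GFP signal to remain concentrated in the original footprint and the count to rise by about 0.6 log.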